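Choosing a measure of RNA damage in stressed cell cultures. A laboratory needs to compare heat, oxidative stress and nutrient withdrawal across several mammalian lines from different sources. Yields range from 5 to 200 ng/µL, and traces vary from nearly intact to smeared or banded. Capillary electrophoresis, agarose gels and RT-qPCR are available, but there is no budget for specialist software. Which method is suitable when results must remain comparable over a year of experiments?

Use capillary electrophoresis with a simple fragment fraction calculated from exported traces in R, Python or a spreadsheet. This captures both smears and bands, whereas RIN can misread unusual profiles.

1. Keep the extraction method, instrument and kit constant, and always collect floating cells.
2. Dilute everything to about 2 ng/µL for a high-sensitivity assay, so all yields fit one kit. Denature consistently, typically at 70°C for two minutes.
3. Divide the area outside the 18S and 28S peaks by the total area, excluding everything below 200 nucleotides. Fix the baseline rule and peak windows for each species.
4. Report the change from each line's matched untreated control across at least three independent experiments, noting yield and whether traces are banded or smeared.
5. Include single-use aliquots of intact and partly degraded reference RNA, stored at minus 80°C, in every run, and keep the raw files.
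6. Authenticate the lines, limit passages, and test for mycoplasma on arrival and monthly, since infection can mimic damage or turn a diffuse response into a few sharp bands. Apoptosis can also give bands, so test any banding culture by PCR before comparing it with the others, even if its controls are intact.

An RT-qPCR 3′:5′ assay with oligo(dT) priming is better if mRNA integrity is the main concern, while agarose gels suit only quick checks of concentrated samples. Oxidised bases can leave traces looking intact, so describe your result as fragmentation.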